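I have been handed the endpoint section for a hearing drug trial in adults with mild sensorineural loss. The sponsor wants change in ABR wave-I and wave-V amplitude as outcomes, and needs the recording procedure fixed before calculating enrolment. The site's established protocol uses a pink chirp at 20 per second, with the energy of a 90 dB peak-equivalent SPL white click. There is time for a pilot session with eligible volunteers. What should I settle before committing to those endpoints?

The spectrum comes first, since an enrolment calculation will inherit whatever amplitudes the stimulus produces.

I cannot assume that a chirp always improves on a click. In young adults with normal hearing at this level, a pink chirp takes up to a third off the basal contribution. Its gain below 0.5 kHz, about 40%, is no better than a white chirp's. It ends up with much less wave-V benefit than white and almost no wave-I benefit, which is a poor prospect for our endpoints. I think the loss most plausibly reflects low frequencies driving the base at a different time from the highs, though adaptation or suppression may be responsible.

Our participants have hearing loss, so white is my starting candidate and the pilot must decide whether it displaces the site's protocol.

1. I will prepare pink and white chirps with the same delay curve, plus a click matching each in spectrum and energy.
2. I will record all four in every pilot volunteer. Time-shifted click responses are no substitute, as they cannot show a loss.
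3. I will repeat each in spectrally matched noise, set to 80 dB SPL before highpass filtering at 2 kHz.
4. I will subtract each masked response from its quiet counterpart to leave the basal contribution.
5. Among the possible scores, I will use this one: align the click and chirp difference waveforms, integrate absolute amplitude over 2–9 ms, and compute 100 × (chirp − click)/click. A negative value means a loss.
6. I will also compare each chirp's wave-I and wave-V gains over its own click in quiet.

If pink shows no basal loss and equals white's benefit in quiet, the site keeps pink. If it loses at the base or trails white in quiet, I will specify white. I will then base the endpoints and enrolment on pilot recordings with the selected stimulus, and use that stimulus at every visit.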